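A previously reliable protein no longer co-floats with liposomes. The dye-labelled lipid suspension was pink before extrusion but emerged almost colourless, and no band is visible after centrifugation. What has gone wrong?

Your lipid has almost certainly stayed in the extruder, leaving too few liposomes to float the protein. Open it and look for the colour.

1. A pink filter most likely means poorly hydrated or aggregated lipid was strained out. Dry a fresh film under vacuum for at least an hour, hydrate at about 1 mg/ml for 30 to 60 minutes with vortexing, and freeze-thaw five times. Leave out calcium and magnesium, which can clump anionic lipids. Extrude through 400 nm before your final pore size.
2. If the filter is pink and your mix contains high-melting lipids, it may have been too cold. Keep the suspension and extruder at least 10 °C above the highest transition temperature.
3. If the filter is clean, check the recovered volume. A leak combined with leftover rinse buffer could have lost and diluted the sample, so check the seals, reassemble and expel the rinse before loading.

Next time, compare dye fluorescence before and after extrusion in detergent-solubilised aliquots, expecting to recover most of it, before committing any protein. If losses persist, try fresh lipid stocks, or sonicate instead, bearing in mind that smaller vesicles can change binding. There is no reason to suspect the protein unless a pink band floats without it.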